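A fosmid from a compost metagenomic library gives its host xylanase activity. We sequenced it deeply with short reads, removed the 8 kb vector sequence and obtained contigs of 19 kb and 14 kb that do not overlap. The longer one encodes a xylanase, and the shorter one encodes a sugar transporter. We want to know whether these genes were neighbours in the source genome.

Start with what ligation can make. One product is a backbone with one insert. Another is a circle running vector, insert A, vector, insert B. Lambda packaging accepts roughly 38 to 52 kb in total, so both 33 + 8 = 41 kb and 33 + 16 = 49 kb pass. Short-read assembly then merges identical backbones, and vector removal erases the evidence. Two unrelated fragments therefore look like one insert with a gap.

The difference lies in what connects the contigs, so that is what you must read. Restreak the clone, obtain long reads and assemble the circle with the vector retained. Require reads that cross each whole backbone into unique DNA on both sides.

Backbone number also predicts a digest. An enzyme cutting once per backbone and nowhere else gives one fragment near 41 kb, or two totalling about 49 kb.

A join without intervening vector makes the genes neighbours. If vector separates them, annotate and classify each insert independently. How often this happens is not established, so report linkage as unknown until you have checked.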